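Two days in PIR3.5, a compound intended as a harmless counterpart to the kinase inhibitor IPA-3, can leave some leukaemia cultures with more dead cells than the inhibitor does. This toxicity is unexplained. Anyone who takes it for background will write off all the inhibitor's killing as nonspecific.

A control RNA in a gene-silencing screen can mislead more quietly. Though designed to target nothing, it may reduce reporter expression, possibly through an accidental match to a cellular gene. Test RNAs causing an equal reduction then seem to leave expression alone.

In either case, failing to exceed the control says little until the control is known to be inactive.

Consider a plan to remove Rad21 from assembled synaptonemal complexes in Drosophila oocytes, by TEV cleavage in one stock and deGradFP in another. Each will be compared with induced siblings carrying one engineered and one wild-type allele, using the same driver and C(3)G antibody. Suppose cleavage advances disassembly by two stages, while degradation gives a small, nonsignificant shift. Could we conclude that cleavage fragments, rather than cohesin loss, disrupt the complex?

That inference rests on a failure to exceed a treated control. The heterozygous siblings occupy the position of PIR3.5 and the control RNA, since their engineered Rad21 is destroyed as well. If this hastens disassembly, both shifts are underestimated, and the smaller may sink into the noise. Fragments would then be blamed wrongly.

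Acute loss of one allele's product can destabilize an assembled structure even where null heterozygotes are normal. With Rad21, either method can give roughly half its full phenotype despite a wild-type allele, perhaps because attachments require several intact cohesins. The evidence differs between laboratories, so verify this locally. Reclassify induced heterozygotes as partial-loss groups, and test each effector for toxicity in flies with only wild-type Rad21. Then score about 30 ovarioles per genotype, comparing every induced group with siblings of identical Rad21 genotype that lack the protease or degrader.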